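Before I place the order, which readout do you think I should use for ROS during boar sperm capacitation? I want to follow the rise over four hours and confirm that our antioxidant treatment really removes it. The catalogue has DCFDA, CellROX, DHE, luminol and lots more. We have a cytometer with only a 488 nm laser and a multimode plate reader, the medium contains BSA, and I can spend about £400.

I'd buy DHE and use the cytometer. It excites at 488 nm, is well established in boar sperm, and lets you exclude dead cells. Add a green dead cell stain such as YO-PRO-1 or SYTOX Green. Small packs of both should fit your budget.

Take aliquots hourly from zero to four hours, dilute to 1 to 2 million sperm/mL, and stain each with about 2 µM DHE and 25 to 50 nM dead cell stain for 20 minutes at 38 °C in the dark. Read live cells at around 585 or 610 nm, compensating with single stains. Stain each time point afresh because the product accumulates, and keep BSA constant because it binds dye.

Include non-capacitating medium, plus 50 to 100 µM menadione as a positive control, with and without antioxidant. Check motility too, since unhealthy sperm can mislead you.

DHE responds to superoxide but also other oxidants, so a fall supports less oxidation rather than complete removal. If your antioxidant targets hydrogen peroxide, as catalase does, choose Amplex Red with HRP on the plate reader instead, with cell-free blanks for BSA and antioxidant interference. If it mimics superoxide dismutase, as Tempol and probably propyl gallate do, it converts superoxide to peroxide, so DHE could fall while peroxide persists or rises. In that case, run Amplex Red as well, with and without catalase, and use a peroxide spike to check that the antioxidant isn't suppressing the assay. MitoSOX is better for a specifically mitochondrial question. I'd skip DCFDA and luminol, which are harder to interpret.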